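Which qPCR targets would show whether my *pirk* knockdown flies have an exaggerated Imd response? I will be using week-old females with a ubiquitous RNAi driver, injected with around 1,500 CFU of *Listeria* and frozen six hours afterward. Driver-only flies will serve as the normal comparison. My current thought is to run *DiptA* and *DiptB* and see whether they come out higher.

Diptericins are the customary choice, but in your conditions neither climbs beyond the normal infected level when Pirk is lost, so a good knockdown would look like a failure. Use *Attacin D* as your main target, because it does climb. Not every lab sees the same pattern, so include a known *pirk* mutant and check that its *Attacin D* beats infected controls. If no target picks out that mutant, revise your dose, timing or target. If *Attacin D* does, assess your knockdown with it, and don't wait for the Diptericins to agree.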